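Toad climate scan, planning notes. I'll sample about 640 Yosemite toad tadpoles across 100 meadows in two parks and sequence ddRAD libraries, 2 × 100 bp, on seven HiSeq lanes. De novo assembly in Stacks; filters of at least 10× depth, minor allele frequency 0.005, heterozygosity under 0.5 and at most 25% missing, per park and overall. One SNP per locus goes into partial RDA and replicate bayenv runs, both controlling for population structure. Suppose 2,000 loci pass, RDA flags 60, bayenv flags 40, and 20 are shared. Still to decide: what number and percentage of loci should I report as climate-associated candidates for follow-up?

RDA finds loci that covary with climate across multivariate gradients, while bayenv tests each locus against background covariance among populations. Their overlap makes a conservative shortlist. Could geographically patchy coverage create shared false hits? It would have to bias allele frequencies substantially and track climate after structure correction. At 10× depth, heterozygotes are rarely missed, and the per-park missingness limit prevents loci from being largely absent in one park, so this is unlikely to change the list much.

I'll report 20 climate-associated candidates, or 1.0% of the 2,000 loci tested, noting that RDA alone flagged 60 (3%) and bayenv 40 (2%) before taking the overlap.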